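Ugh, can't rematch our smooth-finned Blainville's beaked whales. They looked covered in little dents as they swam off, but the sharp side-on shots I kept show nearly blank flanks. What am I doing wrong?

You're probably discarding the frames that show the marks. Those dents are likely healed cookiecutter shark bites, which can return to the surrounding skin colour and show mainly through shadow and glint. A side-on view with the sun behind you flattens them, while the angle as the whale swims off can pick them out.

Compare a side-on frame with later ones from the same burst, if you still have them.

- If the dents appear only in angled frames, it's the lighting and viewpoint. Keep those, even distant or partial views, alongside the side-on shot, which lets you map each mark relative to the fin. Grade them on focus and contrast, scoring angle and fin visibility separately so readable scars aren't rejected.
- If they show in the original but not your saved copy, it's the processing. Export at full size with minimal noise reduction.
- If the flank is washed out or very dark throughout, it's exposure. Try recovering highlights or shadows and adding local contrast.

Next trip, shoot RAW bursts at 1/1600 s or faster through the whole surfacing, including the departure. The best angle is uncertain, so follow a few dents through each burst to see where they show. Favour low sun skimming along the flank, and leave off any polariser, since it can remove the sheen that reveals the dents. Catalogue left and right sides separately, and require several marks in the same relative positions for a match.

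Where only blank shots survive, try pale scars, tooth rakes and pigmentation. Record the rest as unidentifiable so they don't count as new whales.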